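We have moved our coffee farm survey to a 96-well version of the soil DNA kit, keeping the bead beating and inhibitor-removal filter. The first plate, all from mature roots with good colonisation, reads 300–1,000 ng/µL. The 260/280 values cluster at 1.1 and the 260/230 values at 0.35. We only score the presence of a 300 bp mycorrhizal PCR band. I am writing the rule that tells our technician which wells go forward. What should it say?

Labs usually set a purity cutoff, which here would discard DNA that will probably amplify. UV-absorbing carryover need not inhibit a diluted reaction, and multicopy targets need little template. Switching to CTAB could raise the ratios slightly yet lose the band.

Make amplification your rule. Dilute each well by its reading divided by 20, even though that reading is probably inflated. Use 2 µL per 25 µL PCR, and pass wells showing the expected band while the no-template control stays blank. Supporting evidence is sparse, so check one row before committing the plate.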